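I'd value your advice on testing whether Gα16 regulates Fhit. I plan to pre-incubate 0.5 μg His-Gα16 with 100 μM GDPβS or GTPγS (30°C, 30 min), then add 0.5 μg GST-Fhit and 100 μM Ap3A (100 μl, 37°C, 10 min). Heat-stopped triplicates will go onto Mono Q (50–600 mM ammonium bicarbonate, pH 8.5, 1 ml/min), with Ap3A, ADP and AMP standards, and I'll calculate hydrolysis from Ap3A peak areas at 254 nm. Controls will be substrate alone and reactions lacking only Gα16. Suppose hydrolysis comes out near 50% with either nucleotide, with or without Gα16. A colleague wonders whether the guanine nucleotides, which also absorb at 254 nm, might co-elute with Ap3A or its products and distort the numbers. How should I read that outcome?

Each reaction starts with 10 nmol of Ap3A, which Fhit converts to AMP and ADP. Heating stops the enzyme, and the nucleotides stay in solution. Roughly 10 pmol of each protein cannot carry a meaningful share into a precipitate, while the substrate-only control covers spontaneous breakdown and handling losses. Further breakdown of ADP would not affect a calculation based on remaining Ap3A.

On the column, guanine nucleotide overlapping AMP or ADP would likewise leave the number unchanged. Overlap with Ap3A would matter, since 100 μM could add roughly half the starting peak area and make complete hydrolysis look like 50%. However, GDPβS and GTPγS differ by a phosphate and should elute at different salt concentrations. Both would have to sit under Ap3A to give the same false value, so their agreement argues against this. Injecting each alone would confirm it.

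The resulting figure corresponds to roughly 0.7 turnovers per Fhit subunit per second, which is plausible. With half the substrate left, there is room to see either substantial stimulation or inhibition.

The remaining question is how much activated Gα16 meets Fhit. Gq-family subunits can exchange nucleotide slowly without a receptor, and each protein is only around 0.1 μM, so poor loading or weak binding could hide an effect. This limits how far a negative result extends, without making the measurement wrong.

The outcome should be read as no detectable effect of Gα16 on Fhit's Ap3A hydrolysis under these conditions, with either nucleotide. Co-elution is an unlikely explanation. Extending the claim to fully activated Gα16 would call for confirmed GTPγS loading and a molar excess over Fhit, and binding or regulation of other Fhit functions remains possible.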